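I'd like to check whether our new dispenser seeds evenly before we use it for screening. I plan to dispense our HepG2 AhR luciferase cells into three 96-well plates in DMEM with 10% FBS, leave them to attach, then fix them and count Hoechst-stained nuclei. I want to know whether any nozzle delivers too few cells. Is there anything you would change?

Your plan is fine. The medium matters when you measure AhR activity: DMEM can raise a HepG2 reporter's baseline enormously, and FBS suppresses that inconsistently, which is why short exposures are better run in PBS or adult human serum. You are counting nuclei, so reporter background never enters your measurement.

Keep the suspension mixed, image the same fields in each well, and calculate the mean count and coefficient of variation for each nozzle. Look for one that runs low on all three plates. Go ahead in your usual DMEM with FBS.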